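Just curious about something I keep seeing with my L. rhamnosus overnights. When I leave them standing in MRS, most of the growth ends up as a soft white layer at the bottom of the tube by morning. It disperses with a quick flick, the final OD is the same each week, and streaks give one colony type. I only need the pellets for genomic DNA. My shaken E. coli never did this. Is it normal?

Yes, that's completely normal. L. rhamnosus is non-motile and often grows in chains or small clumps, so it settles in a standing tube, whereas shaking kept your E. coli suspended. Easy dispersal, a steady final OD and one colony type all fit a healthy culture, and there's no need to start shaking it.

Just resuspend before reading the OD or sampling, then spin down 1 to 2 mL. For good DNA yields, wash the pellet once in PBS or TE to remove the acidic medium, and give it 30 to 60 minutes at 37 °C in 20 mg/mL lysozyme before your usual extraction, as its wall is much tougher than that of E. coli.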